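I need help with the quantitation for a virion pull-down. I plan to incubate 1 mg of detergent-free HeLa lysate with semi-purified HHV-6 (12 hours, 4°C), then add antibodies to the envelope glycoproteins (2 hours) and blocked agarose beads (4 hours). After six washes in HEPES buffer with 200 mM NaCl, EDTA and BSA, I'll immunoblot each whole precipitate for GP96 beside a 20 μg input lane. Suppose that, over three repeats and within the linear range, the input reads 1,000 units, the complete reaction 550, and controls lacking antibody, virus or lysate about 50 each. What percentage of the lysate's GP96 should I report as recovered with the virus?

Follow a GP96 molecule through your tube. It spends 12 cold hours with virions, whose envelopes stay intact without detergent, and another six with antibodies and then beads. To reach the blot, it must stay attached through six washes. Some weakly bound GP96 will leave, and some may never meet virus because it remains inside ER-derived vesicles. Those losses could be substantial, but they limit what you can say about binding capacity. They do not alter the measurement of what you recovered.

Could GP96, being a chaperone, simply stick to the antibodies? To explain your result, that route would have to supply most of the 550 units. Your no-virus control contains the same antibodies, beads and lysate and gives only 50, so it doesn't. The no-antibody control likewise argues against virus aggregates settling with the beads. GP96 could also arrive with the semi-purified virus from its producer cells, but the no-lysate control shows that this contributes little. Since all three controls sit at the same level, they most likely share one background, which you should subtract once.

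Your input lane contains 20 μg out of 1,000 μg, or 2% of the lysate used. If that reads 1,000 units, the whole reaction started with 50,000 units. You load the entire precipitate, so it needs no further scaling. Its net signal is 550 minus 50, or 500 units, and 500 divided by 50,000 is 0.01.

Report that about 1% of the lysate's GP96 was recovered with the virus after background subtraction (1.1% before subtraction), with a signal about 11 times that of the controls. Describe this as virus-dependent co-precipitation under these wash conditions, since it does not by itself establish direct binding to a particular glycoprotein.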